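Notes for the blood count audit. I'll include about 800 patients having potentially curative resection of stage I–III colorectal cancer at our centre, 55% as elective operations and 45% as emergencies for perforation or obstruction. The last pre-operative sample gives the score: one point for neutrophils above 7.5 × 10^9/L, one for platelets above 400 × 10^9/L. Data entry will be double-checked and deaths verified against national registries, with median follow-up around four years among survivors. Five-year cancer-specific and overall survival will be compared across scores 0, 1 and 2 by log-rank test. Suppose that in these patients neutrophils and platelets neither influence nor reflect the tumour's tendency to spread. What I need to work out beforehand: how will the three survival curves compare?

If the counts have no connection with tumour spread, overlapping curves might seem to follow. That requires the score also to be unrelated to other determinants of death, and here it is tied to presentation. Perforation and obstruction commonly raise neutrophils, and sustained inflammation can raise platelets. The last pre-operative sample captures that acute illness. Emergency patients also have higher postoperative mortality, less often complete adjuvant treatment, and have worse cancer outcomes through more advanced local disease, tumour spillage and more difficult resection.

This would matter little if emergencies were rare or evenly spread across scores, but they make up 45% of the cohort and will cluster in the higher groups. As a rough illustration, suppose they form 25% of score 0, 70% of score 1 and 85% of score 2, with five-year overall survival of 70% after elective surgery and 45% after emergency surgery. The three groups would have survival of about 64%, 53% and 49%, even with no effect of the score within either category. With 800 patients, a gap of that size between score 0 and the rest would probably be detected. Accurate data entry and registry checks cannot remove it.

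Cancer-specific survival offers only partial protection. It excludes some deaths from acute illness, depending on how postoperative deaths are coded, but retains the poorer cancer outcomes of emergency presentation.

The curves should therefore separate, with score 0 best, score 1 intermediate and score 2 worst, probably with a significant log-rank test for both endpoints. Scores 1 and 2 may lie close together. Analyse elective and emergency patients separately, use a Cox model stratified by presentation and adjusted for stage and age, and repeat it from a 90-day landmark. The separation should shrink substantially, although some may persist among emergencies because the counts also track the severity of sepsis.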